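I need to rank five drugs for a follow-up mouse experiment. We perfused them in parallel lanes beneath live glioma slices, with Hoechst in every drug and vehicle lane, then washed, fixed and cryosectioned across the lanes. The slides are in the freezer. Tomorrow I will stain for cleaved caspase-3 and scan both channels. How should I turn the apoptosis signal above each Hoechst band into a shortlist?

A ranking from that scan could credit apoptosis to the wrong drug. Hoechst can stay localized through fixation and cutting, then spread to every nucleus once sections get wet, widening or erasing your bands.

Air-dry the slides in darkness and photograph the Hoechst and tissue outline before adding any buffer or mountant. Then stain, and align each scan to its dry photograph by edges and holes, never by caspase signal. Transfer the lane centers and rank drugs by caspase-positive area fraction in equally sized strips, relative to vehicle.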